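Anyone automating a pollen test would expect one stained dot to mean one living grain. Yet small blobs, probably leaked cytoplasm, stain too. Because some varieties have more of them, the software can report viability differences that aren't there.

Likewise, regular knobs on purified septin filaments resemble protein domains but are probably adhering lipid. If they vanish when a domain is deleted, they could have been either the domain or its cargo. In both cases, a change in visible shapes leaves open what actually changed.

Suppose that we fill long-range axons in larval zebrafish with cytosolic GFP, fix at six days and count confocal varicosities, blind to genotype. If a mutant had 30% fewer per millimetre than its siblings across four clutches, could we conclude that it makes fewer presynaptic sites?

Nothing here tests what the counted objects contain, so losing mimics would look like losing the real thing.

| | Pollen | Septin | Axon |
|---|---|---|---|
| Seen | Dot | Knob | Swelling |
| Assumed | Viable grain | Domain | Bouton |
| Alternative | Blob | Lipid | Mitochondrion or hollow thickening |

A mutant with fewer axonal mitochondria might thus be wrongly assigned a synapse defect. Axons also allow an error that the table omits: synapses on unswollen shaft escape the count.

Both errors can occur in mice, with mixed results across laboratories, so they need checking in fish, and no ready-made factor converts varicosities into boutons. In each genotype, use volume electron microscopy of imaged axons to measure the share of swellings that are synaptic (p) and the share of presynaptic sites detected optically (s). Compare raw density × p/s. Until then, claim only fewer varicosities, with a labelled sensitivity range that states the assumed p and s and lets them differ between genotypes.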